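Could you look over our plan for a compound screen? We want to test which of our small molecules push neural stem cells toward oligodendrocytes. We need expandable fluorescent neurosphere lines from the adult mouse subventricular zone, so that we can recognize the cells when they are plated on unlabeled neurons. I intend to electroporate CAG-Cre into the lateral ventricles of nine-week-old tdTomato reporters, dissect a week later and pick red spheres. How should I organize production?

Change the labeling step first. Plasmid delivered from the adult ventricle lands mainly in the ependymal layer and essentially bypasses the lineage that founds spheres. Even with CAG, you are likely to get healthy flasks with nothing red worth picking. Switching to a GFAP or Nestin promoter, or delaying dissection to eight weeks, should not be expected to help.

1. Decide whether the label must be applied in the animal. If you only need to recognize cells in coculture, grow spheres from your reporters and transfect those cells with Cre directly. If the lines must descend from cells expressing GFAP in vivo, treat GFAP-CreERT2 reporters with tamoxifen, bearing in mind that deeper astrocytes recombine too.

2. Try any in vivo route in about three mice before production. What is known about electroporation here rests on limited work with one protocol in young adults, so you may want to test yours. Use tamoxifen induction as the positive control, and section parallel animals to verify plasmid delivery.

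3. Write down a minimum sphere diameter before picking. Electroporated cells can divide a few times and look promising in the first two weeks, but they stop at 5-10 cells and are mostly gone by week four. Log these separately.

4. Passage every candidate before calling it a line. The little clusters are lost at this step, and extra feeding, FGF2 or LIF will not turn them into screening material.

5. Calculate p as red full-sized spheres divided by all full-sized spheres. The number of donors is the number of red spheres wanted divided by (p × spheres per mouse). If you see none among N, the approximate 95% ceiling on p is 3/N, ignoring differences between mice. Drop that route and put the animals toward one that works.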